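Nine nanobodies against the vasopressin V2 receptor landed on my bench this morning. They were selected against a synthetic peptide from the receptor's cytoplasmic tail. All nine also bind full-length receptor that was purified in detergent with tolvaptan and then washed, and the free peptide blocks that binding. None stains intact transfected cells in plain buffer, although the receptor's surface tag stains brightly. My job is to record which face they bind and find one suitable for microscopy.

Blank surface stains deserve a moment's thought. When nanobodies are selected against a whole receptor in detergent, some can recognize the outer pocket and bind cells only with a certain drug present, often the one from purification. With an unmapped panel of that kind, I would try several ligands before assigning a face.

These nine, however, were selected on the cytoplasmic tail alone. That peptide offered no drug pocket, and its ability to block binding to the full receptor confirms where they attach. Tolvaptan cannot bring that epitope to the outside of an intact cell. The negative stains are just what I should expect, and a ligand panel would add nothing.

I will record all nine as intracellular tail binders and carry on normally. I will fix and permeabilize transfected cells, titrate each nanobody, and run untransfected cells alongside. A peptide-blocked well will check specificity. Fixation can mask an epitope, so I will choose the microscopy reagent by which clone gives the cleanest signal overlapping the receptor tag.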